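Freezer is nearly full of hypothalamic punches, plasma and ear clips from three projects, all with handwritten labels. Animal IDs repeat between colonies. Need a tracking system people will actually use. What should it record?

Give every tube its own unique number, and record everything else against it in one shared spreadsheet, one row per tube. Use a plain serial such as S00001, never reused, so repeated animal IDs can't cause a mix-up.

Keep the required fields few:

- Identify the source by project, colony, animal ID and date of birth.
- Describe the sample by type, collection date and collector.
- Locate it by freezer, rack, box and position.
- Mark its status as available, used, shipped or discarded, and never delete rows.
- Name an owner and a review date, so someone can authorize disposal.

For plasma, add volume, anticoagulant, hemolysis and thaw count. For punches, add nucleus, side, diameter and any preservative. Time of day and fasting state matter for both if you measure hormones or expression. Keep sex, genotype and treatment on a separate animal tab, keyed by colony plus ID, so corrections happen once.

People will use it if logging is quicker than hunting. Use dropdowns, create rows and print cryogenic labels before collection, and keep a tablet by the freezer. Each label should show the serial, a 2D barcode, colony, animal ID and sample type. Stick labels on while tubes are dry and at room temperature, and write the serial on the cap too.

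Start with new samples now. For the backlog, number the boxes and record their owners and contents, then log individual tubes only when they are worth keeping. Work one box at a time on dry ice, since punches thaw very quickly, and use labels made for frozen surfaces, leaving the handwriting visible. Put ambiguous tubes in a quarantine box rather than guessing. Ear clips with confirmed genotypes are usually the easiest space to reclaim.

If you need an audit trail or outgrow the sheet, move to an inventory system such as Benchling or FreezerPro. Either way, have one person check ten random tubes monthly.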